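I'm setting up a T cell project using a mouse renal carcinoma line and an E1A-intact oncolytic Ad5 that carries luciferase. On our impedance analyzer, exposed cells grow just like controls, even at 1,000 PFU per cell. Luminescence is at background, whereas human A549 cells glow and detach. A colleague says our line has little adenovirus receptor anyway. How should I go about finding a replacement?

Check E1A before replacing it. Your instruments report growth and transgene output, and both can miss an infection that stops after early gene expression. Such cells may still become more visible to T cells and form treatable tumors. A reputation for low receptor levels does not settle entry either.

Expose your line and A549 to 0, 10, 100 and 1,000 PFU per cell, then run E1A Westerns at 24 and 48 hours. Add an immediately washed sample to account for the inoculum. Check doubtful bands by RT-qPCR, including a reaction without reverse transcriptase. Newly expressed E1A means you keep the line. Replace it only if the top dose is negative while A549 works.

If it passes, measure MHC I and CD80 on all live cells at about 100 PFU per cell. Then compare vehicle, live, UV-inactivated and unarmed virus in immunocompetent mice, using CD8 depletion to test immune dependence. This confirmation matters because the supporting evidence covers only one line and backbone. Questions about oncolysis would still require a different model.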